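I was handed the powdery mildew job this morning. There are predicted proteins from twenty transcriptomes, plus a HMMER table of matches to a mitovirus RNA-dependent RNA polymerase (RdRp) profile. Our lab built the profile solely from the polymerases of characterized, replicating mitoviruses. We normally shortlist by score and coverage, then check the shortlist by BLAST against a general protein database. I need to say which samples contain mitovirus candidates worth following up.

Every sequence behind this profile is an established viral RdRp. I would worry with Pfam's PF05919 or PF00680, whose alignments have included reverse transcriptase (RT) relatives and so can reward RTs with strong scores. A mixed alignment needs splitting into two competing profiles. Ours has no RT group to split off, so I can read the table in the usual way. I will shortlist by score and coverage, run our normal BLAST check, which already compares candidates against RTs, and send over the samples that pass.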